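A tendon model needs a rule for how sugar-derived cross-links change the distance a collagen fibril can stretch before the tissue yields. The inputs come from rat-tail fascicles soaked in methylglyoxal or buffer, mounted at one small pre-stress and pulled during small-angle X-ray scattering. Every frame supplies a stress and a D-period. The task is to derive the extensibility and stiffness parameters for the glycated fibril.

Usually one fits strain, ε = (D − D₀)/D₀, but treatment can move the pre-stress period D₀. Extension to yield is D_yield − D₀, so subtracting control from treated gives

Δextension = ΔD_yield − ΔD₀.

Strong methylglyoxal treatment can shorten D₀ by 1–2 nm, rivalling native extension of roughly 2.4 nm. Strain can therefore nearly double even when ΔD_yield is zero.

Consequently, compare your groups' D₀ first. If it differs, parameterise the model with D₀, absolute D_yield and stiffness, the maximum slope of smoothed fibril stress against D in MPa/nm. Percentage strain becomes a secondary output.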